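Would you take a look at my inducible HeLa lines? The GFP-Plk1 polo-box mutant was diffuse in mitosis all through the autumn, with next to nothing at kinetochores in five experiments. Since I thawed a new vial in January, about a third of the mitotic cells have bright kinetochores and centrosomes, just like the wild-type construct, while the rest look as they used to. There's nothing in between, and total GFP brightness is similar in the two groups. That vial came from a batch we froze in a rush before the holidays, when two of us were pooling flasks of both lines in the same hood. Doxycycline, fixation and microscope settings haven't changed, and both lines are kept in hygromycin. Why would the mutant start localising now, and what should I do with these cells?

Your January vial is almost certainly a mixture of mutant and wild-type cells. Two distinct populations at equal brightness fit a pooling mix-up, and hygromycin won't remove either.

1. Discard the culture after saving a pellet, and quarantine that freeze of both lines, since mixing could have gone both ways.
2. Thaw an earlier mutant vial, check that about 100 mitotic cells are all diffuse, and refreeze, handling one line at a time.
3. To confirm, amplify the transgene from the pellet with one primer in GFP, avoiding endogenous Plk1, and sequence across the mutation. Expect mixed peaks.
4. Repeat any experiments done with the January cells.

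If there's no earlier stock, remake the line or isolate and sequence single clones. Sorting on GFP brightness won't separate them.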